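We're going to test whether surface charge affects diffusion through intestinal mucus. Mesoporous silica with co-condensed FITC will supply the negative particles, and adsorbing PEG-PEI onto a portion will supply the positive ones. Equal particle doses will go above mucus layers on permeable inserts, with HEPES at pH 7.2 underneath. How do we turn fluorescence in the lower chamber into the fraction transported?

In the linear range, a reading is S = B + kC, where B is the blank, C is concentration and k is brightness per unit concentration. Applying a bare curve to coated particles gives

apparent C = true C × k(coated)/k(bare).

A positive surface might suggest a ratio above one. In this buffer it is actually about 1/5 to 1/20, so equal transport would look like strong trapping of the positive particles. The error cancels when sample and standard share k, which means each formulation needs its own standards.

Serially dilute each dosing suspension in the receiving medium. Mix nine volumes of every standard, sample and blank with one volume of 10 M NaOH, and rock overnight. Read them together, exciting at 490 nm and detecting at 520 nm. Fit k separately for each formulation, since dissolving the silica is not known to bring the ratio to one.

Then C = (S − B)/k. Multiply by the receiving volume, divide by the applied dose, and compare the fractions of label transported.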